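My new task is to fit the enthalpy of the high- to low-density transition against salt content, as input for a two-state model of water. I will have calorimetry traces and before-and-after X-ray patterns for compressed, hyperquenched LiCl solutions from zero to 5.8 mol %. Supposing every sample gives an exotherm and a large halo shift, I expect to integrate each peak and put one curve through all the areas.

The 5.8 mol % point may not belong, since that glass gives both signals while apparently just relaxing. Labs disagree, so I'll check ours. I'll pressure-anneal the glasses and pure water identically, then inspect first heating scans for a separate glass transition near 120 K. A large 140 K rescan step alone won't disqualify a sample. Wherever that lower transition is missing, water retains it, and diffraction during warming shows smooth drift, I'll list the heat separately as probable relaxation. I'll fit the compositions whose dense and expanded glass transitions are distinct.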